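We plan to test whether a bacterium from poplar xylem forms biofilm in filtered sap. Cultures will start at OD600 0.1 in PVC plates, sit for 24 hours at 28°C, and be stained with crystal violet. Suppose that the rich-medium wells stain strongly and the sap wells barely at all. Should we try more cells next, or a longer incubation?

Your assay borrows the liquid from the habitat but leaves its solid surface behind. Attachment depends on both, so cells that grow adequately may still fail to hold on to an unfamiliar material. Here PVC replaces a cellulose-rich vessel wall, and that is probably why a capable xylem colonizer can look like a non-former in sap.

I would test the surface before adding cells or time. Move to glass-bottomed wells and coat them with carboxymethyl cellulose–dopamine conjugate at 0, 5, 10 and 20 mg/mL. Add 20 µL of 1 M NaOH per mL, leave overnight at 37°C, and rinse three times. This can raise coverage in sap about sixfold, though the evidence is limited to one strain and coated PVC is untested. Run both media with matching cell-free blanks, measure growth to check for starvation, and compare stained areas under the microscope.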